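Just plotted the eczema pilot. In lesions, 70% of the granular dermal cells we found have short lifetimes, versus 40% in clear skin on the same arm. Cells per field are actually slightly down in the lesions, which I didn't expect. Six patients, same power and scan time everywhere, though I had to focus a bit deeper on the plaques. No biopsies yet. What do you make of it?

It's promising, but my first suspicion is that you're missing dim, long-lifetime cells in the plaques. In living dermis at 760 nm, long-lifetime mast cells can be two to three times dimmer than short-lifetime ones, so they drop out first and the short-lifetime share rises without any biological change. You imaged deeper at the same power, through thicker epidermis, and found fewer cells where eczema should add them. The brightness gap may differ on your setup, so check it at matched depths in clear skin.

Plot absolute counts of each type per patient first. If short-lifetime counts are flat while long-lifetime counts collapse, selective loss could explain it. If totals are only slightly down, though, going from 40% to 70% means more short-lifetime cells, so loss alone isn't enough. Low photon counts could also be biasing the fits, or the increase could be real.

The quickest test uses the data you have. Randomly thin the photons in your clear-skin images to plaque levels, match the background, and rerun detection and fitting blind. If 40% climbs towards 70%, signal loss explains much of the effect. Also compare sites at overlapping depths, and inspect the lifetime histograms, since a small shift can push many cells across a cutoff.

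If the difference survives, mast cell activation is plausible, though lifetime alone doesn't prove it. The main rival is melanophages, which are granular, common after inflammation and very short in lifetime. Look for a dominant component near the instrument response and fluorescence that persists at 800 nm or beyond, where NAD(P)H fades.

Next session, take stacks at matched distances below the dermal-epidermal junction, count per volume, and accumulate frames until photon counts are comparable. Set exposure and detection thresholds for the dim group, then rescan a few plaque fields for longer with a lower threshold. If the long-lifetime share rises, you were still missing cells. Analyse the results as six paired observations. Paired biopsies from two or three patients, stained for tryptase, CD68 and melanin, would then show which populations have changed. Until then, I'd describe it as a lifetime shift among detectable cells.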